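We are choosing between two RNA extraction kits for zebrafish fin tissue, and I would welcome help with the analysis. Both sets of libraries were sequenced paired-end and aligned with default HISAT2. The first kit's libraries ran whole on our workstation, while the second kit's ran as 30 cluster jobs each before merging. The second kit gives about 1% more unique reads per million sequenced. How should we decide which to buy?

Ranking kits by unique mapping is customary, but splitting alone could explain your margin. Separate HISAT2 jobs each learn fewer junctions and apparently overlook alternative placements, so some multimappers are reported as unique. Matching alignment rates would not exclude this.

Realign the second kit's libraries whole, and compare kits using those results. To see what splitting contributed, calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. The former should rise and the latter fall, although the amounts in zebrafish are uncertain until you check.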